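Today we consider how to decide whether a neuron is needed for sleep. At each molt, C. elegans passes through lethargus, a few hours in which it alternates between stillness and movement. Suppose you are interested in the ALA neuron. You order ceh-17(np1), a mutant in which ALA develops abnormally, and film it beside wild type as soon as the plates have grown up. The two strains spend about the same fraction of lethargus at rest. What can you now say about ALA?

A comparison between two strains measures every genetic difference between them at once. The stock-center ceh-17(np1) strain also carries an X-linked nonsense allele, fln-2(ot611), and this or another background variant hides a real deficit. Once outcrossed, the mutant has shorter sleep bouts and longer motion bouts within a lethargus of normal length. Filming more stock animals only makes the misleading answer more precise.

So begin with the genetics. Genotype fln-2 by allele-specific PCR or sequencing in every strain, including your controls and mating males. Backcross to verified wild type, and confirm that you have kept np1 and lost ot611. Then film wild type, the stock and the outcrossed line under matched conditions.

Take a frame every two seconds and subtract consecutive images. A change below 1% of body size is quiescence, a quiescent run longer than six seconds is a sleep bout, and the remainder is motion. Check those thresholds on paralyzed worms and awake larvae, because confinement can induce sleep. Divide quiescent frames by all frames in ten-minute windows. Report lethargus length, bout durations and transitions too, and look outside lethargus for locomotor defects.

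Next, plot each sleep bout against the motion bout before it. Normal worms sleep longer after longer activity. Test the interaction between genotype and preceding motion duration, allowing for repeated bouts within each animal. This relationship is impaired in both stock and outcrossed mutants, so it can warn you even when totals look normal.

Until you have checked the background, say only that this strain had similar total quiescence. Afterward, you still want rescue or a second allele to implicate the gene, and a cell-specific manipulation to implicate ALA, since SIA neurons also express ceh-17. Finally, outcrossing removes many variants, so fln-2 stays a candidate until you put ot611 back alone.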